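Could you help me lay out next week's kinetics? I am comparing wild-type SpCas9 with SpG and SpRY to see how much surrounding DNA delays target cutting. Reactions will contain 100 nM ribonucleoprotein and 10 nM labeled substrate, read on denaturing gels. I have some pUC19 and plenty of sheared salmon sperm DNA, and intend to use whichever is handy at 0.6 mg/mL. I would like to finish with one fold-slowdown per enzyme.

Treat those DNAs as two different inhibitors, and report how much target is cut as well as how fast. At your dose of salmon DNA, expect wild-type to level off early at roughly a fifth cleaved, although its fast rate may resemble that in plasmid. The relaxed variants will probably stay at baseline, leaving you no rates to compare.

1. Determine active enzyme from the endpoint of a reaction with equimolar enzyme and target. Only about half may be active, so your excess could be smaller than it looks.
2. Give most of your effort to a pilot of each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Keep the lowest doses, since even 0.01 mg/mL plasmid can slow relaxed variants around tenfold. For each competitor, compare rates where all three enzymes make measurable product.
3. Combine substrate and competitor first, then start with ribonucleoprotein.
4. Quench aliquots from a few seconds to about two hours. Early samples capture a rapid rise to a low plateau. If nothing appears, reduce competitor before trying longer incubations.
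5. Fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), with Y as the cleaved fraction of all target. Drop the second term if it is poorly defined. Let the amplitudes float and tabulate them beside the rates, because rescaling to the endpoint erases much of the inhibition. Give detection limits for flat traces.
6. Repeat with another guide, and run a gel shift with catalytically inactive enzyme. Lower target occupancy in competitor would support sequestration.

Why the genomic material inhibits more is unsettled. Its sequence diversity and its many ragged ends are both candidates, while supercoiling is unlikely. These rough expectations rest on a narrow range of DNAs, so rely on your pilot, and do not assume they extend to intact genomes or chromatin.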